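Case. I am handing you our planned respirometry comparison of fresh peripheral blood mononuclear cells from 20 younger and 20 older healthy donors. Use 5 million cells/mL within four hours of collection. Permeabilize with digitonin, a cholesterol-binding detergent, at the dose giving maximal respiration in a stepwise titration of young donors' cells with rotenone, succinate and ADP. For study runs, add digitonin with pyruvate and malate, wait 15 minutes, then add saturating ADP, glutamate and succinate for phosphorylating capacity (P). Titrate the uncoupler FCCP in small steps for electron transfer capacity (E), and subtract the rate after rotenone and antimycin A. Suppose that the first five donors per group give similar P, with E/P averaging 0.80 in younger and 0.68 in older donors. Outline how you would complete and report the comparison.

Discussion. Before extending this to 40 donors, I need to account for E falling below P. Phosphorylating respiration runs through the same electron transfer chain, so with the same substrates its capacity must be at least P. Ratios of 0.80 and 0.68 mean that E is underestimated in both groups, or that the preparation deteriorates between the readings.

Background subtraction cannot reverse their order, because the same rate comes off both. Excess FCCP inhibits respiration, but small steps should reveal a plateau near or above P first. Substrates are unchanged, and there is no oligomycin to depress the uncoupled rate. Oxygen exhaustion is unlikely with these weakly respiring cells at this density.

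That leaves time, since E is always read last. Your digitonin dose was chosen for the highest immediate response in a titration, whereas study cells sit in the full dose for 15 minutes, then through substrate additions and a slow FCCP series. Digitonin can also attack the outer mitochondrial membrane, letting cytochrome c escape progressively. The dose was set only in young donors, and age differences in membrane cholesterol or cell composition could change the damage it does. The apparent age effect could therefore be detergent sensitivity. Similar P values do not exclude this, because P may already be depressed.

I am confident that these ratios are not valid capacity ratios. Digitonin is my leading explanation, but it remains unproven.

I would pause recruitment and use split samples from both age groups to compare the present dose with lower ones over the full protocol duration, replacing FCCP with solvent in a paired chamber to reveal any decline in P. Adding cytochrome c at the end would test for outer membrane damage. I would adopt the lowest dose that fully permeabilizes both groups, holds P steady and gives E at least equal to P, then measure 20 donors per group with fresh samples. The first ten runs would be reported separately as method development, with no claim that ageing lowers electron transfer capacity.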